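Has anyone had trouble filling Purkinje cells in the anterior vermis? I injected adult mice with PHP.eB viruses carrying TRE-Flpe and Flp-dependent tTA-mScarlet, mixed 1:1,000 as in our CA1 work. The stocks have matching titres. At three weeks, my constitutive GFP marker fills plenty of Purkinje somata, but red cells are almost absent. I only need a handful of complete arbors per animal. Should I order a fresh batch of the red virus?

An infected cell stays dark until leaked Flpe recombines the red amplifier and sets off tTA feedback, and the driver dose needed for that differs between cell types. Your GFP shows that delivery worked, so raise the Flpe driver before replacing anything. Purkinje cells label sparsely near 1:30, about thirty times your current dose.

With matching titres, combine 3 µl of neat amplifier, 1 µl of driver diluted tenfold and 1 µl of marker diluted twofold. Make companion tubes with driver diluted 3.3-fold and 33-fold for about 1:10 and 1:100. If one proves crowded, reduce only the driver, as diluting the entire tube can make labelling collapse disproportionately.

Give replicate mice about 250 nl each and look at unstained sections three weeks later. Score the red fraction of green Purkinje cells, then keep the ratio with distinct arbors just outside the dense core. One or two cells per section can be normal. Support for 1:30 is slim, which is why the flanking tubes matter.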